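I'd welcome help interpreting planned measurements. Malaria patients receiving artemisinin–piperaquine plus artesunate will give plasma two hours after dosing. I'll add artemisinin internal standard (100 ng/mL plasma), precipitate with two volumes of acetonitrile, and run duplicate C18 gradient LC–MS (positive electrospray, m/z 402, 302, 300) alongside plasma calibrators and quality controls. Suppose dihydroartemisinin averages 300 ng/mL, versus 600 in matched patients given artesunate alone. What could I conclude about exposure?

You could not conclude that exposure is lower, because the combination group is taking your internal standard as a drug.

Their circulating artemisinin is indistinguishable from your spike at m/z 300, so it lowers the dihydroartemisinin-to-standard ratio. Roughly 100 ng/mL, which is plausible two hours after dosing, would double the denominator and make a true 600 read as 300. Artesunate would be underestimated too. Calibrators and quality controls made in blank plasma would still pass, and duplicates would agree.

Residual mefloquine, quinine or chloroquine is much less concerning. They have different masses, and would need to co-elute and suppress analyte and standard unequally, mainly in one group, to explain this difference.

Use isotope-labelled dihydroartemisinin and artesunate as internal standards. For samples already run, compare raw m/z 300 areas with the calibrators and extract unspiked aliquots to gauge the patients' contribution. If a difference survives reanalysis, you would still need several sampling times to compare total exposure, since dihydroartemisinin clears quickly and a two-hour value depends heavily on absorption timing.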